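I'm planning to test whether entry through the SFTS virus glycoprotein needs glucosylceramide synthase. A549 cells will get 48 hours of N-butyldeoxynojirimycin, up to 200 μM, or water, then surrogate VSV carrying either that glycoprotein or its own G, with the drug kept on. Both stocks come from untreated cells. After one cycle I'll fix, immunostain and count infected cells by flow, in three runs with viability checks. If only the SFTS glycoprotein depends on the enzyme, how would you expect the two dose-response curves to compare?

The final count depends on an incoming particle entering a cell, expressing its genome and making enough antigen to be stained. N-butyldeoxynojirimycin could interfere along that route by inhibiting ER α-glucosidases I and II, which it does at these concentrations, thereby disturbing glycoprotein folding. That would matter greatly for virus produced in treated cells. Here, however, both stocks carry glycoproteins already folded in untreated cells, and any defective progeny contribute nothing to a single-cycle count.

At the cell surface and in endosomes, the particle meets host proteins made during the 48-hour treatment, so altered glycans on an SFTS-specific entry factor could mimic lipid depletion. This would require a substantial loss of that factor's function. Cells generally tolerate partial glucosidase inhibition, helped by Golgi endomannosidase, while the drug inhibits cellular glucosylceramide synthesis more readily than glycan processing. This is therefore a secondary possibility, unlikely to change the expected curves. Agreement with UGCG knockdown or the galactose analogue NB-DGJ, which spares the ER glucosidases, would secure the attribution.

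After fusion, both viruses use the same VSV machinery, so impaired replication or protein synthesis should appear in both curves. Infected cells could still be missed if the antibody recognized a folding-sensitive epitope on newly made glycoprotein, but staining VSV N or M in both arms avoids that. An inoculum infecting roughly 10–30% of untreated cells keeps the count responsive to changes in entry.

With each virus normalized to its own water control, the SFTS glycoprotein curve should fall as the dose rises, while the VSV G curve stays near 100% at doses that preserve viability. The decline will probably be partial, even at 200 μM, because enzyme inhibition is incomplete and some existing glycosphingolipid remains after two days. The planned comparison should reveal that selective dependence.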